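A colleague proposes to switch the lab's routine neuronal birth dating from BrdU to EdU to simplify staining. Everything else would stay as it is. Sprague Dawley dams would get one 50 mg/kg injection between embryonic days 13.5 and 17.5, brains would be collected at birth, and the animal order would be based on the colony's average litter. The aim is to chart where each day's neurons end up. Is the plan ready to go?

The schedule is sound, but the dose needs revising. At 50 mg/kg, EdU lowers the number of pups born, so an order based on the colony average risks leaving the groups short. Litter size falls at doses over 25 mg/kg and is barely affected at 10 or 25.

I recommend one injection of 25 mg/kg, which is enough to pick out different neuronal populations on different days. Before placing the full order, treat the first two or three dams, set their live births against untreated figures, and examine one brain from each litter. Nuclei should be readily countable, with later injections marking more superficial cortex. If the signal is poor even in areas generated on the day of treatment, work on the detection reaction first.

Why should a dose that is routine for BrdU cost pups with EdU? They are different compounds, and EdU's own toxicity is the most plausible reason, although that explanation is less certain than the drop itself.

Approve the plan with the dose changed to 25 mg/kg.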